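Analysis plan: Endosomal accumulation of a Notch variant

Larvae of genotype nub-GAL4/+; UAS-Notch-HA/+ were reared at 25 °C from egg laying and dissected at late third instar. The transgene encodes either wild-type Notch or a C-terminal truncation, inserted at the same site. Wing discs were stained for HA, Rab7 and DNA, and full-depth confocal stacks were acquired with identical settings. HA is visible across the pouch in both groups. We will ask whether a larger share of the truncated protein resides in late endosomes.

Induction history determines how HA puncta should be read. In the first couple of hours after release from Gal80ts, labelling may be restricted to scattered cells, and Notch puncta are then likely to be perinuclear endoplasmic reticulum. Such material calls for cell-by-cell imaging and a timed chase. These larvae carry no Gal80ts, and the driver has been active for days. The discs therefore contain an established mixture of old and new protein, which suits a question about accumulation. We will use standard colocalisation analysis across the pouch.

1. We will code the files to conceal genotype and exclude only discs that are torn, folded, saturated or incompletely imaged.
2. We will outline an equivalent pouch region in each disc, omitting the peripodial layer and retaining the full depth of the columnar cells.
3. We will estimate HA background from tissue outside the driver's domain and subtract it, so that nonspecific staining does not count as receptor.
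4. We will segment Rab7-positive structures in three dimensions with one thresholding rule, chosen without viewing the HA channel.
5. For each disc, we will divide the HA intensity inside the Rab7 mask by the total HA intensity in the region. We will also record total HA and mask volume, since altered expression or enlarged endosomes could affect this fraction.
6. We will repeat the calculation with the mask displaced sideways to estimate overlap due to chance.
7. Using one disc per larva as the independent unit, we will plot all values and report the difference between genotypes with a 95% confidence interval, accounting for staining batch.

A higher fraction for the truncation, beyond what chance overlap explains, will be interpreted as greater residence in late endosomes under sustained overexpression. We will not attribute it specifically to faster delivery or slower degradation, because a single fixed stage cannot separate the two.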